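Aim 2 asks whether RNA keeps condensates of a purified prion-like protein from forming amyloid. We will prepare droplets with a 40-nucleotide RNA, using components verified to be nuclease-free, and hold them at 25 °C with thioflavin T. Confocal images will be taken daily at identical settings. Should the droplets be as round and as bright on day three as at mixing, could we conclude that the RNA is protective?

Reviewer's comment. Loss of the RNA to nucleases is the natural objection, and your verified components answer it. The weaker point is that protection would be inferred from seeing no change. Such a negative is informative only if failure would have looked different.

Here it might look identical. With at least one protein of this class, droplets keep their roundness and apparent brightness as the sample forms amyloid, and the cause is unknown. You could therefore credit the RNA with blocking a conversion that had gone ahead. The images would establish only that round, stained bodies persist.

To test protection, record bulk dye fluorescence from mixing, with and without RNA, subtracting a matched protein-free blank from each. Compare the times taken to complete half the rise, and extend any run that is still climbing. Look for new, unbranched fibrils by electron microscopy of fresh and aged samples. A reproducibly longer half-time would support a delay. If the RNA-free sample converts while the RNA sample gives a flat curve and no fibrils, report no conversion detected with RNA over that period.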